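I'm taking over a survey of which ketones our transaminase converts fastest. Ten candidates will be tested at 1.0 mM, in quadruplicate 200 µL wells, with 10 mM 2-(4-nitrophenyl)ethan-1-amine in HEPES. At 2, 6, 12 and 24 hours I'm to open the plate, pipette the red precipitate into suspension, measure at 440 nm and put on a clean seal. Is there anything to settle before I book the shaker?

The ranking rests on shining light through an accumulating solid. Absorbance is proportional to amount when the absorber is evenly spread and the sample is clear, and a slurry meets neither condition reliably. A running total also requires that nothing be removed between readings.

My best ketones will make the murkiest wells, and I don't know whether those will read high or low. Whatever clings to tips or old seals will be missing from later measurements. I could probably separate good substrates from inactive ones, but I might put the good ones in the wrong order.

The useful fact about this donor is that its precipitate sticks to adhesive film in a layer clear enough for quantitative readings. I'll drop the pipetting and use a single optically clear PCR seal for the whole day. After a baseline, the plate will shake upside down at 600 rpm and 37 °C, with liquid against the adhesive. Pyruvate standards of 0.1–1.0 mM will run to completion alongside. At each of the four times, I'll set the plate upright, read nine spots per well through the undisturbed seal, and turn it back over.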